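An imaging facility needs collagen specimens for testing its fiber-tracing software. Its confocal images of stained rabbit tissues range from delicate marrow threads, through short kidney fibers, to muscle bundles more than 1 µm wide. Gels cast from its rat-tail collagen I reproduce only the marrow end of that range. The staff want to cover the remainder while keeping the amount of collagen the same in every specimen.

Each traced fiber consists of collagen that associated during gelation. A dissolved polymer such as polyethylene glycol (PEG) takes up space and favors that association, so the quantity to control is its fractional volume occupancy (FVO).

Treat each coil as a sphere of hydrodynamic radius R nm, with volume (4π/3)R³ × 10⁻²¹ mL. At c mg/mL and molar mass M g/mol, one milliliter holds 6.022 × 10²⁰ × c/M coils. Multiplying gives FVO = 2.52cR³/M, hence c = FVO × M / (2.52R³). For 8 kDa PEG, taking R = 2.5 and FVO = 1 yields about 200 mg/mL.

Occupancy alone does not predict the outcome, possibly because larger coils also raise viscosity. At 100% FVO, 8 kDa produces muscle-like bundles, 35–300 kDa intermediate fibers, and 1000 kDa kidney-like microfibers. Uncrowded collagen supplies the finest specimen, while gelation at 4 °C is unlikely to supply the coarsest.

Therefore, combine each PEG at 2c in PBS equally with neutralized 2.25 mg/mL collagen, gel for an hour at 37 °C, and rinse twice. This ranking is empirical and not widely tested, so confirm it by reflectance imaging.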